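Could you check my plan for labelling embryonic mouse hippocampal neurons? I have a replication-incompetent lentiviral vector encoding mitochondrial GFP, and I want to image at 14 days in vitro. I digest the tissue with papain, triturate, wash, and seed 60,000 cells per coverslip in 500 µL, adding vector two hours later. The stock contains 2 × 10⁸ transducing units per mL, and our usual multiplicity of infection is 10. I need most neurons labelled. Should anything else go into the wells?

Add the vector alone, as you normally would.

Extra help becomes useful when neurons have been growing for several days before they meet the vector. By then they have built a hyaluronan-rich matrix that appears to keep particles away from the membrane. For those cultures, fresh hyaluronidase at 10–30 U/mL, added with the vector and left for at least two days, improves coverage without detectable extra death.

Your vector goes in two hours after seeding. The cells have just been digested and washed, and they have had no time to build that matrix. Its presence on the imaging day is irrelevant to delivery, because entry will have happened long before.

1. Calculate the vector volume as cell number times multiplicity, divided by titre. Here, 60,000 × 10 ÷ (2 × 10⁸) gives 0.003 mL, or 3 µL per coverslip.
2. Thaw an aliquot on ice and handle it under your approved containment procedures.
3. Check that the cells have attached, add the vector, and rock gently. Leave out Polybrene, which is toxic to neurons.
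4. Keep a few coverslips without vector as references for background fluorescence and health. If the lot is new, also try half and twice your usual amount.
5. Leave the cultures undisturbed for two days, then follow your normal feeding schedule.
6. After a week, fix spare coverslips and stain for NeuN. Divide the number of cells positive for both GFP and NeuN by all NeuN-positive cells, so that glia do not distort the answer.
7. Check survival in live sister wells with propidium iodide and Hoechst, and image the remaining coverslips on day 14.

If labelling is poor, check the functional titre and the freeze-thaw history of your stock first.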